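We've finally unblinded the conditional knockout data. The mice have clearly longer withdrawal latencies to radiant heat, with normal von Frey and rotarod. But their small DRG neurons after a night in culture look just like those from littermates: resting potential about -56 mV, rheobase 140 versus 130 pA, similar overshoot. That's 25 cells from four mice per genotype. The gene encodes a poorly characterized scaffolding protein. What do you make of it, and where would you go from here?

My best bet is a defect in heat transduction. Current injection bypasses the transducers, so your recordings show that the soma can make spikes, but say little about whether heat can trigger them. A scaffold could plausibly control the trafficking or modulation of TRPV1, TRPM3 or TRPA1, which fits the normal von Frey and rotarod. I wouldn't patch more cells to chase 10 pA.

I'd go next to calcium imaging with a heat ramp to about 50 °C, plus capsaicin at roughly 30 nM to 1 µM on separate coverslips, finishing with high potassium to identify live neurons. Compare responder fraction, temperature threshold and amplitude, blinded and with mouse as the unit. Include the low doses, since saturation can hide a shift. If heat responses fall but capsaicin responses hold, try pregnenolone sulfate for TRPM3 and AITC for TRPA1.

If your rheobase came from square steps, an excitability defect is also still possible. A step can outrun sodium channel inactivation, so a cell with less sodium current may fire at onset yet fail during slow depolarization, such as heating produces. Check rheobase and the fraction firing with one-second current ramps up to 1 nA, keeping failures as results, and count spikes at one to four times step rheobase in the same cells.

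If the somata respond normally, the next candidate is the terminals, since a protein needed to deliver or anchor channels in skin may be dispensable in culture. Stain paw skin for PGP9.5 and CGRP, and count TRPV1-positive neurons in DRG sections to catch a missing population. Skin-nerve recording is then the most direct test. Normal C-fiber heat responses there would point to the central synapse, which you could test with dorsal root stimulation in spinal slices.

Before anything laborious, confirm that the protein is lost in the population you patched, and check where else your Cre is active. Measure paw temperature as well, because cooler skin takes longer to reach threshold under radiant heat. A matching deficit on the hot plate or tail immersion would make the phenotype more convincing.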